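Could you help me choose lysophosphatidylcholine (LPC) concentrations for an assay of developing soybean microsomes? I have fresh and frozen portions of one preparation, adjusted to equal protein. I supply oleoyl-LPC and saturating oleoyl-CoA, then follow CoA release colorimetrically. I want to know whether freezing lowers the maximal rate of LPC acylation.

Most people would raise LPC until the rate levels off, and that is right here. Keeping LPC near the endogenous level matters when asking how membranes split it between hydrolysis and transacylation without acyl-CoA, because an excess may change the split. You want a maximal rate, which requires saturation.

Titrate LPC for both portions and choose a concentration on the plateau, below any detergent inhibition. Subtract a blank without added LPC to allow for background CoA release. Then compare replicate initial rates per milligram of protein.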